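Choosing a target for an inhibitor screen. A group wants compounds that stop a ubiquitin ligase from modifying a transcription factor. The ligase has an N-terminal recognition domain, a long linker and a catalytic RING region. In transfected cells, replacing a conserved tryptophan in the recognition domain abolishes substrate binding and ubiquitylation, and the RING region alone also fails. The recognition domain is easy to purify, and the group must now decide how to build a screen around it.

The usual approach accepts these blots as proof that the domain is required. However, a mutated domain may misfold and obstruct an enzyme that works without it, while the RING fragment also lacks the linker. Before screening, delete only the domain, cutting at the edge of its fold and keeping the whole linker. Measure binding and ubiquitylation against wild type, empty vector and an inactive RING mutant. If both persist at comparable expression, the domain is dispensable under these conditions, so reconsider the target. If they disappear, check folding and other boundaries before committing.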